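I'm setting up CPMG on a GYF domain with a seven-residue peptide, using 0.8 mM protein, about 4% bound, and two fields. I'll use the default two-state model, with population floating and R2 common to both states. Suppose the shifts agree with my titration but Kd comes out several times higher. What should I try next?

Before remaking anything, consider what the model was forbidden to vary. A fit that lacks a term for something real will distort its other terms to imitate it. Pollutant uptake by plastics is an example: deny the curve its initial burst, and the rate constant swells while the fit still looks good.

Your model lacks a term for extra relaxation in the complex. Even seven residues can interconvert between bound conformations, raising R2 far beyond what their mass suggests. In CPMG this depresses the fitted population and can inflate Kd around tenfold without spoiling |Δω|, so you could wrongly blame your sample.

Return to the titration and look for binding-site peaks that stay weak near saturation. Recovery on warming would support exchange. Then fix the population from the titration Kd and float the bound R2 per residue and field. Expect only slightly better χ², with large R2 values where peaks were weak. Since those values can also absorb concentration errors, repeat the fit across your concentration uncertainties.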